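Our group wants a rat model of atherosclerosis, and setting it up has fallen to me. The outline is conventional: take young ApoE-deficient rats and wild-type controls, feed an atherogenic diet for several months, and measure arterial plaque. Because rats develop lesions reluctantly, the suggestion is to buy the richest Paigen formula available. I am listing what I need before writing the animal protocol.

Above all, I need a diet the deficient rats can live on. At around 21% fat with 1.25% cholesterol and 0.5% cholic acid, the whole knockout group may be dead by two weeks while the controls carry on. Lipid probably arrives faster than they can clear it, and the lungs appear to fill with fluid. I cannot count on seeing weight loss first.

Chow is therefore my default, as it should give modest aortic root lesions in six-month-old animals. Should we need more, a 15% fat version is a candidate, though I cannot assume it is safe. The warning comes from males in one lab, and the picture elsewhere is inconsistent, so I will test our stock directly.

A handful of knockouts will get the candidate for at least a month, with observation twice daily and blood lipids before feeding, around day five and weekly. I will withdraw it for persistently surging lipids, euthanize for respiratory distress, and abandon it if necropsy shows edema or emboli. Monitoring and chow controls will continue into the long study.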